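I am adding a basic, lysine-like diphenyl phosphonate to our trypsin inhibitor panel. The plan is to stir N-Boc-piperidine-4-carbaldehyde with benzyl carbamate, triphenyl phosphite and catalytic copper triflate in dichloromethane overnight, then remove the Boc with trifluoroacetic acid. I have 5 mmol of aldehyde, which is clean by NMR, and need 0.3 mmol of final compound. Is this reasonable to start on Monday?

Yes, go ahead with Boc. It causes trouble with open-chain aldehydes such as 5-aminopentanal, where the singly protected nitrogen cyclises onto the carbonyl and even double protection condenses poorly, making an azide necessary. Your nitrogen sits in a piperidine ring, has no NH and cannot close up that way. Expect roughly 30–50% for the diphenyl ester, or 1.5–2.5 mmol, which leaves ample room for deprotection losses. That range is approximate, so check it on a small portion, then run the rest and confirm by NMR that both phenyl esters remain.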